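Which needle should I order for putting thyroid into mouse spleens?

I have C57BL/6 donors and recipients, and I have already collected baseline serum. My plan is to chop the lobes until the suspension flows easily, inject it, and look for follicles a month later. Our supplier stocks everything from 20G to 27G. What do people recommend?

Order 20G, and stop chopping much sooner. Divide each lobe roughly into thirds and trim those to 0.7 mm. The bore is only about 0.6 mm, but thyroid is soft enough to squeeze through. Load 1.5 mg in 75–100 µL of 0.75% hyaluronic acid per mouse.

A slurry of 0.2 mm bits injects nicely, but you may find nothing left a month later. The likely reason, though unproven, is that every cut injures follicles and capillaries, and a tiny bit is nearly all cut edge. People worry that bigger chunks will suffocate in the middle, yet in the spleen they regain blood flow in around two days.

Don't go above 0.7 mm, because the thin spleen may bleed. Buy some 23G needles too, so you can drop to 0.5 mm if your first animals do bleed.

Not every lab gets the same outcome, so try a few mice first. At four weeks, check serial sections for follicles with colloid and intact epithelium.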